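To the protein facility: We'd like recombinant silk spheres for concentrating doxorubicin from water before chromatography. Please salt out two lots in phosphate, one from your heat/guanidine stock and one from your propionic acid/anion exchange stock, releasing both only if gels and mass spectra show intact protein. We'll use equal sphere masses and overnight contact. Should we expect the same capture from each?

Thanks for the request. Acid damage to the chain is the obvious fear, but your release criteria would catch that.

What they leave open is how two intact samples with separate histories will assemble. Purification can influence packing, and so the surface offered to a binding molecule. Since that surface is your sorbent, a recovery factor established with one lot could be wrong for the other. Calibrating on the heat lot would probably inflate concentrations obtained with the acid lot.

We tentatively expect the acid lot to capture more, perhaps 1.7 times as much near 25 µg/ml. Without guanidine treatment, this stock can produce spheres about twice as negative, despite being the less negative protein in solution. Its extra beta-sheet is the probable explanation, though carried-over contaminants remain possible.

We'll report zeta potentials for the finished spheres in 10 mM NaCl. Please test 1 mg of each lot overnight in 1 ml of 25 µg/ml drug, repeat at your working concentration, where the ratio may differ, and give each lot its own recovery factor.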